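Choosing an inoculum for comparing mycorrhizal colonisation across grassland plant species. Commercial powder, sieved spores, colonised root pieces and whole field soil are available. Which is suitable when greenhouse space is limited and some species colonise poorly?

I would use whole field soil from the grassland, mixed into a common sterilised background. It contains spores, hyphae and root fragments from fungi your plants naturally meet, so it gives poor colonisers their best chance and needs no bench space for bulking up.

Pool cores from the top 10 to 15 cm, pass them through a 4 mm sieve, chop the roots back in and mix thoroughly. Keep it cool and use it within a few weeks. Add 10 to 20% by volume to a sterilised 1:1 mix of sand and soil, in narrow tubes of 150 to 250 ml to save space. Grow one seedling per tube, with six to eight replicates in randomised blocks, and feed sparingly with low-phosphorus solution, because phosphorus suppresses colonisation. Harvest at 8 to 12 weeks, clear in 10% KOH, stain with ink and vinegar, and score at least 100 intersections per plant.

The drawback is that soil also brings pathogens and other microbes. The alternatives suit different aims:

1. Sieved spores are best when you need a counted dose or a defined fungus. Use around 100 to 200 per plant, ideally from a pot culture, since field spores are often dead. They establish more slowly.
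2. Colonised root pieces act quickly and are useful if you already have fresh trap cultures, but they vary in strength and favour fungi that regrow from roots.
3. Commercial powder is my last choice, because viability is unreliable and it usually contains only a few generalist fungi.

Include Plantago lanceolata as a positive control, with spare tubes to check at four weeks, plus a few tubes given sterilised inoculum. If Plantago colonises well, low values elsewhere probably reflect the plant, and many sedges, rushes, crucifers and Caryophyllaceae are naturally weak hosts or non-hosts. Retest doubtful species beside a colonised nurse plant, scoring arbuscules separately, as hyphae alone do not show a working symbiosis.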